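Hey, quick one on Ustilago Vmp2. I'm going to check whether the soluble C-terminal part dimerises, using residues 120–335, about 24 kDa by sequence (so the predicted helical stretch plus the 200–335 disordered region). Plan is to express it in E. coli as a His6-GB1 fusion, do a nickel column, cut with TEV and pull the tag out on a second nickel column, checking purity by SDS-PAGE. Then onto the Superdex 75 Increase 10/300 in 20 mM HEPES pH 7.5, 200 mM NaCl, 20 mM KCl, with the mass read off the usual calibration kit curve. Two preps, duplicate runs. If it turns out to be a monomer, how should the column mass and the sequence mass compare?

The column mass should come out well above 24 kDa even for a monomer. My rough guess is two to three times higher, around 45–75 kDa, so it could easily pass for a dimer or trimer.

The column separates by hydrodynamic size, and the kit curve only converts that to mass for compact, globular proteins. Would your construct be different enough to matter? Yes, because 136 of its 216 residues, nearly two thirds, are in the disordered region, and the helical stretch may be elongated too. A globular 24 kDa protein has a Stokes radius of about 2.3 nm, whereas yours could be roughly 3–3.7 nm, comparable to ovalbumin or BSA. Your salt will limit interactions with the resin but won't make the chain globular, and repeat preps will reproduce the same shift.

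I'd keep the purification and buffer and run it with inline MALS, which gives mass independently of shape, at a few loading concentrations. Sedimentation equilibrium would also work. Either should give about 24 kDa for a monomer and 48 kDa for a stable dimer.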